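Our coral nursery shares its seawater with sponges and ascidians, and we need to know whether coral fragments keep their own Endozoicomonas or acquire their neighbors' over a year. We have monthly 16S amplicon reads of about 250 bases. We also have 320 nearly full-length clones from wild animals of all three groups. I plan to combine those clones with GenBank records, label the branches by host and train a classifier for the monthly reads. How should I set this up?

What stands out is that your training labels will come from single clones of Endozoicomonas, whose genomes can contain divergent 16S copies. Two copies from one resident could receive different host labels, making it seem that a coral had acquired a neighbor's symbiont. Build the labels as follows, giving most care to steps 2 and 5.

1. Align clones and GenBank records of 1,400 bases or more with individual copies from finished genomes or cloned isolates. Define types by blocks that distinguish copies within a strain and reappear in others.
2. Type everything, including GenBank records, and shelve unclear sequences. Keep the type that dominates the references. Be prepared to lose about a third, record losses by host and run any other substantial type separately.
3. Realign with Hahella and Zooshikella using MAFFT Q-INS-i.
4. Estimate maximum-likelihood and Bayesian trees under GTR with gamma rates, plus a parsimony tree. Confirm Bayesian convergence and bootstrap the others 1,000 times.
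5. Measure pairwise disagreement as unshared splits divided by 2(n − 3), for fully resolved trees with n tips. It can reach about two-thirds, so label only clades in the strict consensus, favoring those drawn from several animals, locations and studies.
6. Remove other copy types from the monthly reads, then apply a naive Bayesian classifier trained on those clades with an 80% confidence threshold. Check now whether your amplicon covers the diagnostic positions, and flag reads that miss them. An unassigned read may simply be uninformative, so do not count it as a newcomer.

There is little direct evidence on how much mixed copies distort the tree. You can check by displaying host and type on an unfiltered version and seeing whether one strain's copies land in different clades. Even consensus clades may reflect shared bias, and they support only broad host groups. Tracking exchange among closely related corals may take genomes.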